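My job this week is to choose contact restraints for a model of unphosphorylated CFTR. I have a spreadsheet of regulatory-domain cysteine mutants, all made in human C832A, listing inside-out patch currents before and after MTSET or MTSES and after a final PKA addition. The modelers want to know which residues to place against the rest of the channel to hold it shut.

The usual shortcut is to turn every washout-resistant change into a restraint, but that would build the background's behavior into the model. C832A itself gains two- to threefold with MTSET, whether phosphorylated or not, and 50 µM MTSES suppresses it severely and irreversibly. Irrelevant positions could therefore look like charge-sensitive contacts.

I'll set the MTSES columns aside and request matched MTSET recordings of C832A alone. Findings are mixed across labs, so I need our own value.

Using leak-subtracted currents before PKA, I'll compute F = I(after MTSET)/I(ATP alone) and shortlist only positions significantly above the parent. A lasting tripling earns no restraint by itself. Real responses can be around ten- to twentyfold, although that is no cutoff. Because small baselines make F noisy, I'll also report A = I(after MTSET)/I(after subsequent PKA), in which general potentiation should roughly cancel.

Even shortlisted residues need alanine substitutions, since an adduct may simply disturb an inhibitory neighbor. Until then, the modelers get them as tentative candidates, with no claim of direct contact.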